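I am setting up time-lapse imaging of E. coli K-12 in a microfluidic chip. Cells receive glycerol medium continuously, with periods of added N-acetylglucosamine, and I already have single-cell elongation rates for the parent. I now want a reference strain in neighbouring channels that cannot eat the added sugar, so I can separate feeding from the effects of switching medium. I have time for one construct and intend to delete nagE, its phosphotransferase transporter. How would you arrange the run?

Change the construct before booking the microscope. The mannose system, ManXYZ, also imports N-acetylglucosamine, so cells without nagE can still feed. Subtracting their response would remove some of the very signal you want.

Delete nagA in frame instead. Its product, the deacetylase, acts on the phosphorylated sugar from either transporter. Check the block in tubes by holding washed cells for three days with N-acetylglucosamine as the only carbon source, alongside the parent and a carbon-free control. Confirm growth on glucose and rescue by a supplied copy of nagA.

Blocked cells can accumulate sugar phosphate, so give sensitivity its own measurement. Expose both strains to switches from glycerol to identical glycerol medium, and to switches that add the sugar. Divide each strain's elongation rate with sugar by its rate after the mock switch, judging variation across independent runs. A mutant ratio near one supports using it as a reference. A higher ratio suggests residual feeding, while a lower one means inhibition would exaggerate the parent's gain.

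If the mutant slows, lower the dose and look for a range where only the parent responds. If none exists, describe the gap between strains as a combination of feeding and sugar sensitivity.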